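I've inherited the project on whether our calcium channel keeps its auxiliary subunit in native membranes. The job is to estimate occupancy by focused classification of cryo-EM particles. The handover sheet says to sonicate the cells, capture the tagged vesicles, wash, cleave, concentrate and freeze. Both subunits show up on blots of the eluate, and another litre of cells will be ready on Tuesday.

What does an occupancy estimate need? I have to distinguish particles with and without one small patch of density, so noisy images could make the number meaningless. The blots tell me nothing about what else will share the ice. Protease, loose proteins and membrane scraps could all raise the background without being recognisable, and the concentrator will keep the larger ones.

So I'll add gel filtration before freezing. My first instinct was that it would be pointless, since vesicles just come out in the void. But I only need them separated from things small enough to enter the beads, and the void does exactly that.

On Tuesday I'll concentrate to 0.5 ml, spin for 2 minutes at 10,000g and load a cold Superose 6 Increase 10/300 equilibrated in elution buffer. I'll pool the peak near 8.5–9 ml, take it down to about 30 µl and freeze at once.

The benefit isn't established for our channel, so I'll also freeze some column input at matching vesicle concentration and compare 2D averages from similar ice. Classification comes after that.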